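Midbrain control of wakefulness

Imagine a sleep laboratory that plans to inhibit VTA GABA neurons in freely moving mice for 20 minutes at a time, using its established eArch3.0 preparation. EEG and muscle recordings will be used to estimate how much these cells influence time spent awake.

Watch for a fading effect. In restrained mice at 10 mW, eArch3.0's action on accumbens oscillations wanes over a minute, while eNpHR3.0's lasts 30 minutes, making it the choice there. That may not extend to sleep experiments, and labs' findings conflict. Analyze early and late wakefulness separately, and compare early, late and post-light unit firing with light-off firing in the same sleep or waking state. Recovery under light or a rebound would justify trying shorter exposures or validating eNpHR3.0. Record first, and retain eArch3.0 if neither appears.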